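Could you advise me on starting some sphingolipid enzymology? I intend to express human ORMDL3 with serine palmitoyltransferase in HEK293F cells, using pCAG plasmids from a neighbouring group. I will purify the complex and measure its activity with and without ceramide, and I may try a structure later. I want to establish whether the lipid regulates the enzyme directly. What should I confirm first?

Most people would sequence the coding region and confirm that the subunits copurify. Both checks can pass with the wrong protein. A 14-nucleotide cloning remnant before ORMDL3's start codon produces mostly an apparently N-terminally shortened form, which assembles but leaves the purified enzyme unresponsive to ceramide. Removing the remnant cures this, though the cause of the shortening remains unsettled. So read the upstream junction too. If the remnant is present, reclone through a restriction site that excludes all of it, preserve asparagine 2, and run your assays with that version.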